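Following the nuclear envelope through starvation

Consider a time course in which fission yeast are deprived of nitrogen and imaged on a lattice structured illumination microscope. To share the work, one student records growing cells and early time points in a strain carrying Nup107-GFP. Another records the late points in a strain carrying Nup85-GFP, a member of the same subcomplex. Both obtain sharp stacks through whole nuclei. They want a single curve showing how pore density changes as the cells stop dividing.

Joining these series could create a step where the strains change. Pore counts depend reproducibly on which nucleoporin is tagged, and neither a shared subcomplex nor similar brightness guarantees agreement. Trends transfer between markers better than absolute values do. The curve must therefore come from one marker, referenced to its own control.

First, choose one nucleoporin and fluorophore for the whole course, avoiding basket proteins that many pores lack. Image an unstarved culture of that strain in every session. Match cell cycle stage as far as possible, because pore number rises through interphase, and state where arrest prevents a match. A second marker needs its own wild-type baseline, measured in independent replicates beside the first.

Next, locate spots by recording the brightest voxel, masking a spheroid around it, and repeating down to 25% of the nuclear maximum. A mask 320 nm wide and 625 nm deep is a starting point. Inspect the detections on this instrument, then freeze the settings. Fit a convex hull, dropping up to 10% of spots if that puts a greater fraction on its surface, and divide count by hull area. Lobed nuclei are poorly described by such hulls.

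Divide each density by the mean of that session's control, and plot these ratios across replicates. Any confirming marker should be judged by its ratios too.

Two checks complete the analysis. Simulate known pore numbers with the instrument's blur and noise, and divide counts by the fraction recovered. This corrects merging among randomly placed pores, although it understates clustering losses and leaves marker differences, so absolute values must name the marker. Then calculate background-subtracted nuclear fluorescence per area from unreconstructed images. Steady fluorescence with fewer spots suggests clustering.

Marker dependence is unexplained and rests on limited evidence. The side-by-side baseline shows how large it is on a given microscope.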